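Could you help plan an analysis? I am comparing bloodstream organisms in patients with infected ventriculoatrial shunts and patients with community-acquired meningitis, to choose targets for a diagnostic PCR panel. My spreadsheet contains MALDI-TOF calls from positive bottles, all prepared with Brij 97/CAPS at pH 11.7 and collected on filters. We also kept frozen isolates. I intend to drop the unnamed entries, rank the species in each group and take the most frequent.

A quick ranking could leave *Cutibacterium acnes* off your shunt panel and push *Neisseria meningitidis* too far down the meningitis list. Both may be among those unnamed entries. Your buffer reportedly lyses them, causing loss at filtration, and even the thick wall of *C. acnes* is no guarantee against this. The mechanism is unconfirmed and results are mixed across laboratories, so establish what happens in yours.

Begin by rebuilding the ranking from colony identifications, including the unnamed bottles. Confirm that untreated broth was subcultured anaerobically, or your freezer may lack *C. acnes* too. Include every organism from mixed cultures, as direct calls usually capture just one.

Then test every candidate species in seeded bottles containing blood, with *Escherichia coli* as the positive control. Handle meningococci in a biosafety cabinet. Check colony spectra first to rule out database trouble.

Treat 1 mL of each broth with 0.5 mL of 0.6% Brij 97 in 0.4 M CAPS at pH 11.7. Mix with twenty pipette strokes and allow two minutes at room temperature. Filter, give three washes and prepare duplicate spots. Apply 0.5 µL of formic acid and, once dry, 1 µL of matrix.

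Isolated failures call for inspecting biomass transfer and looking for haemoglobin at roughly 15, 7.5 and 3.7 kDa, which signals underwashing.

Consistent failures call for exposing equal volumes of blood-free suspension to buffer and saline. Filter both, compare their spectra and calculate:

Relative recovery = cells retained after buffer ÷ cells retained after saline.

Count by microscopy, as viability counts overlook intact dead cells that can still be identified. When only the buffer sample fails, neither longer treatment nor harsher extraction will help. Keep using colonies unless you validate milder lysis or detergent-free differential centrifugation.

Choose your PCR targets from the colony-based ranking, and report direct agreement separately for each species.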